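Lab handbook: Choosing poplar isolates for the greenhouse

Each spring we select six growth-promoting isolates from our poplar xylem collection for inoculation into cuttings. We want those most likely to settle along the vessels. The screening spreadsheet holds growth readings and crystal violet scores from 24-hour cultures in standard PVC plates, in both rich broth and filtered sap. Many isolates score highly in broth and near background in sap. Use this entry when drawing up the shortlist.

1. Keep the low scorers for now. Bare PVC lacks the cellulose-rich vessel wall, so good colonizers can look negative in sap despite growing.
2. Retest in sap on glass with and without a carboxymethyl cellulose–dopamine coating. This wall mimic can raise coverage severalfold, but is untested on PVC.
3. Stain matching cell-free surfaces, because the coating may bind crystal violet.
4. Rank isolates by stained area divided by total area on coated glass, minus the blank. Evidence for the coating is thin, so confirm colonization in the cuttings.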